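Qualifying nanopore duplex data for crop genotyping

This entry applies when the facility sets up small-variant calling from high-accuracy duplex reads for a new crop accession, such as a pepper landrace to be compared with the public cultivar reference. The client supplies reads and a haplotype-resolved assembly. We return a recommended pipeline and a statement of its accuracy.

1. Derive truth variants by aligning each haplotype with minimap2 asm5, or asm20 for highly divergent material. Score only regions that are one-to-one in every haplotype, because correspondence elsewhere is ambiguous.
2. Map with minimap2 first, then Winnowmap2. Their tie in humans is misleading, as Winnowmap2 tends toward lower F1 in divergent plants. Verify this on duplex data, since evidence is sparse and step 1 may favor minimap2.
3. Call at the true ploidy and score detection apart from dosage, so that different errors stay distinguishable.
4. Look for clustered false SNVs alongside high recall. On any instrument, reads from sequence absent from the reference can enter scored regions at mapping quality 60, doing more damage than polyploidy.
5. Simulate 10-fold and 30-fold reads from the assembly, because their origins are then known. Repeat the analysis with only reads drawn mostly from one-to-one regions. Restored precision that holds with depth confirms misplacement, although recall may slip.
6. If it is confirmed, try stricter masks or a related pangenome, and requalify, because improvement is not guaranteed.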